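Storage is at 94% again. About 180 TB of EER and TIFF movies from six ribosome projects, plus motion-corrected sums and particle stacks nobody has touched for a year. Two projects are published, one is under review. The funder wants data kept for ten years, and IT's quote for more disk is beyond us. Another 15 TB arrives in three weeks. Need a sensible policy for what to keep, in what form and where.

Keep raw movies and whatever is needed to reprocess them, and treat the rest as temporary.

First, delete the old motion-corrected sums and intermediate stacks, after confirming that their movies are readable. Keep gain references, acquisition metadata, STAR or .cs files, scripts, final particle stacks, half-maps, masks and models, all backed up.

Next, move inactive movies to institutional tape as two checksummed copies in separate places. That is roughly ten LTO-9 cartridges per copy. EER and compressed TIFF will barely shrink further. Start with the published projects, and test a restore before deleting anything.

Deposit those two in EMPIAR, which is free and may satisfy your funder, and submit the third on hold until publication. Uploads can take weeks, so don't rely on them for the incoming 15 TB.

From now on, archive movies on arrival and clear projects after six idle months.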